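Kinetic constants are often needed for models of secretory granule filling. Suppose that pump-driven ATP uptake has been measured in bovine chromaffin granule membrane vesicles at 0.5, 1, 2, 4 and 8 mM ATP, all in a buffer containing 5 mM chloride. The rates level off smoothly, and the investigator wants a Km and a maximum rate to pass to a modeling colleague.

A direct Michaelis-Menten fit gives constants that apply only at 5 mM chloride. The best chloride concentration climbs from about 5 mM at 1 mM ATP to roughly 10 to 20 mM at 4 to 8 mM ATP. The upper points are therefore underactivated, which can mimic saturation.

Repeat each ATP concentration at 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, subtracting matched concanamycin blanks. Use acetate for magnesium and salt balance, because about 3 mM sulfate or phosphate halves uptake. Regenerate ATP with creatine phosphate and creatine kinase, since phosphoenolpyruvate inhibits at micromolar levels.

Locate the peaks and fit optimal chloride = a + b × [ATP] within the measured range. Give the modeler the whole grid, labeling each apparent Km with its chloride concentration and reporting peak rates separately.

Adding generous chloride everywhere is no shortcut. Excess chloride shuts down uptake even though most of the membrane potential survives. Because the cause of the shift is unknown, the model should treat it as empirical.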